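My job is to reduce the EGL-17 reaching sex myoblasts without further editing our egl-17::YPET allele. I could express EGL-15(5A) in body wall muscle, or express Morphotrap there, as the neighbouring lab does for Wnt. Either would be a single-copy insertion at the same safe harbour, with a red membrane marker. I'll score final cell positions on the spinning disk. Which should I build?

Mosaic inheritance would be the obvious worry with a transgene, but both options are integrated, so I can put that aside.

What separates them is the evidence for binding. One relies on a natural partnership, and the other on a generic handle that has served for a different cargo. Having the right handle doesn't ensure that a cargo is caught, and a miss can pass for evidence that the cargo's movement is unimportant.

The generic option here is Morphotrap, and YPET ought to suit it. Nevertheless, it captures no visible EGL-17::YPET in muscle, and myoblasts arrive normally. I couldn't have deduced that, since the cause is unknown. I would build a strain that misleadingly suggests that dispersal doesn't matter.

So I'll use the receptor, which does make a sink, keeping to 5A because 5B serves LET-756. It will go under Pmyo-3, with the marker translated separately. Capture is established with mNeonGreen-tagged ligand, so I'll first confirm that our YPET version appears on nearby muscles only in sink animals. I should expect roughly half the myoblasts to be misplaced. To verify depletion, I'll compare ligand in stage-matched sink and control cells, using only those in the correct position, since distance from the source also changes uptake.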